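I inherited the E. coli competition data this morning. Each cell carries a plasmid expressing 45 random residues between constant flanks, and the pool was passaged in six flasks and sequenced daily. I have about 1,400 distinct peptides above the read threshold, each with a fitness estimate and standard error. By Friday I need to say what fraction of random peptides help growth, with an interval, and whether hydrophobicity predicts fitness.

My instinct is to divide the risers by 1,400, but that assumes 1,400 independent draws. Mutation during propagation or uneven construction can leave relatives a residue or two apart. They can clear the threshold and turn up in all six flasks, so stricter filtering won't save me. One family could be a fifth of my table, inflating the rate if it wins and deflating it if it loses. Either way, my interval would be too narrow. I have little evidence on how common that is, so I'll measure it.

First I'll count mismatches between every pair, flanks included, using edit distance where lengths differ. Then I'll plot the distances. Unrelated peptides should differ at L(1 − Σp²) positions, with L the random length and p the residue frequencies. That is about 42 here, so close matches mean kinship.

Next I'll run single-linkage clustering over many cutoffs and pick one where membership holds steady. Failing that, I'll inspect alignments and report how the cutoff changes the answer. I'll tabulate family sizes and see how many risers the biggest contain. If all are singletons, my instinct stands.

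Each family's representative will be its member with the highest w = 1/SE², since picking the fittest would favor lucky noise. My rate is significantly rising representatives divided by families, with a binomial interval on those counts. I'll report sequence and family totals.

For hydrophobicity, family goes in as a random effect. For R², I'll regress family means, Σwx/Σw, weighted by Σw. Many singletons shrink mixed-model residuals, so I'll also check with representatives alone.

Friday's summary must say that this covers only detectable families, because early growth and the read threshold probably removed the most harmful peptides. Also, rising only means beating the pool average, which a harmless peptide can do.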